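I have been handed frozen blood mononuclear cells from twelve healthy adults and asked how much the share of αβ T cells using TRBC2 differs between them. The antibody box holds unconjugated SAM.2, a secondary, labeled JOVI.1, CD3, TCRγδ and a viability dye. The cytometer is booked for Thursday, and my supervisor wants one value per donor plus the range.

The range is what worries me. SAM.2 can miss dim TRBC2+ cells that a stain like JX1.1 resolves, and the loss varies by donor, so I could mistake staining differences for biology. Rescaling to single positives won't rescue me. If the true split were 40:60 and I missed a third of the TRBC2 cells, I would calculate 50%.

Experience with these clones is mixed, so I'll pilot ours on several donors with both chains in one tube. I'll first verify that the secondary recognizes only SAM.2 and that nothing dims JOVI.1. Within live CD3+TCRγδ− singlet lymphocytes, I want two separate clusters, few double negatives, and TRBC2+ and TRBC1-negative percentages within a few points of each other. Then I can count TRBC2+ cells over all αβ cells.

If double negatives pile up, I'll try another clone. Failing that, these healthy cells allow an inferred value, 100 × TRBC1-negative αβ cells / all αβ cells, provided JOVI.1 gives two clean peaks. I wouldn't carry that shortcut over to patients, where receptor loss and spurious dim subsets undermine it.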